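## Full staining without added methanol

In Pichia pastoris colony immunoblots, a strong AOX1-driven secretor can stain as darkly with no added methanol as with 1%. This happens with an albumin-secreting GS115 MutS strain, replicated as dense patches from glycerol agar onto nitrocellulose over buffered complex agar and scored by eye after phosphatase-linked immunostaining. Expecting a blank membrane there could lead you to mistake real product for background. When screening colonies for secretion from an inducible promoter, check the uninduced plate before trusting it as a negative control.

A weaker secretor, making E. coli alkaline phosphatase, does respond to dose, from background at 0.01% methanol to clear staining at 0.2%. The contrast belongs to the whole setup, as protein, construct, primary antibody and development time differ along with secretion strength. To reproduce that response, copy the setup before varying its parts.

## Where the signal might come from

One possible explanation is that leaving glycerol partly derepresses AOX1, and enough protein accumulates to saturate the stain. Another is that methanol vapor from neighboring plates induces the cells.

## Testing the 0% plate

Use an empty-vector strain on the same membrane as your negative control. It controls for staining specificity rather than induction.

To learn whether omitting methanol also works, replicate your strain and the empty-vector strain onto an inducing plate, a 0% plate beside it and a sealed 0% plate incubated elsewhere. Wash off the cells and stain the membranes together, photographing early and late. Count only staining darker than the empty-vector patch, because host phosphatases leave a faint stain with longer development.

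- If your strain stains only on the inducing plate, omitting methanol works as a control.
- If it stains on the neighboring 0% plate but not the isolated one, suspect vapor.
- If it stains on the isolated plate, the signal needs no added methanol and that control fails.
- If an early difference vanishes later, the stain is saturating.
- If the empty-vector patch is dark, resolve assay background first.

## Other strains and conditions

Don't assume that flat staining carries over to other strong secretors, single colonies, Mut+ strains, minimal or glucose plates, or liquid yields. A pale 0% patch does not mean that the assay failed. Even with flat staining, the blot distinguishes the albumin producer from nonproducers.

## Choosing the negative control

A dark-staining clone can lack detectable product in its supernatant, so confirm hits by Western blot. Judge staining against the empty-vector strain, and rely on a methanol-free plate only after confirming that your strain is no darker than that control there.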